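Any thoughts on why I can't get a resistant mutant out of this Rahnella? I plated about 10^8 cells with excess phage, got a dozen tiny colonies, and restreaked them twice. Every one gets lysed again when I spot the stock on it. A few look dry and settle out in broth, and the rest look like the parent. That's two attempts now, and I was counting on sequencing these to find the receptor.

My best bet is that resistance is costly or unstable, so sensitive cells take over when you restreak without phage. The tiny, dry, settling colonies are your best leads, because that behaviour suggests altered LPS or capsule. The parent-like ones may be revertants or cells that simply escaped infection. Pick fresh survivors, purify on phage-coated plates, and freeze them and extract DNA from cultures kept under selection.

The other strong possibility is that you already have mutants and the spot test is hiding them. Concentrated stock can clear a partially resistant strain, or contain host-range variants that infect it. Check this first by spotting tenfold dilutions on each isolate and the parent. Clearing only at high concentrations, or far fewer plaques, means useful resistance. Equal plaque counts usually point to reversion or escape. Sequence any resistant isolates alongside the parent, and include the dry ones regardless. An adsorption assay will show whether binding is affected. Run it on the dry ones even if they plaque normally: if the parent has O antigen, a core truncation could remove it along with the usual receptor, possibly uncovering a protein the phage can use instead.

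If all are fully sensitive, the receptor may be important for growth, or the phage may have two. Plate 10^9 to 10^10 cells from several independent cultures and wait four or five days at 25 to 28°C for slow growers. Failing that, select from a transposon library, whose insertions rarely revert, or test whether periodate or proteinase K treatment of cells reduces adsorption, suggesting carbohydrate or protein respectively.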